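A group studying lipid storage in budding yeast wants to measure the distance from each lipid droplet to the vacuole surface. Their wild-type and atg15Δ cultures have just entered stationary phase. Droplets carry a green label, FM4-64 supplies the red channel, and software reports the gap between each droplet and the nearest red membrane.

The red image records wherever the dye currently sits. A pulse loads the plasma membrane, which feeds endosomes, which feed the vacuole. Thus, red signal = surface dye + dye in transit + vacuolar dye. The nearest red membrane is reliably vacuolar only once the first two terms are small.

It follows that the chase must outlast delivery. About 0.5 hours suffices during logarithmic growth, but transport slows in early stationary phase, so wild type calls for about 3 hours. Delivery in atg15Δ or pep4Δ is slower again and frequently unfinished by then. Equal chases can therefore leave extra red structures in the mutant, falsely shortening its distances.

Because delivery depends on strain, the chase must be determined by strain. Apply 2 µM dye for 5 minutes, wash, and chase at 30 °C, using spent medium throughout. Inspect at 3, 4 and 5 hours, accepting the earliest time when rims reliably match vacuoles in transmitted light. Stagger pulses to image at one culture age. These timings rest on limited, qualitative evidence, so if none works, locate vacuoles by transmitted light and report the fraction incompletely labelled.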